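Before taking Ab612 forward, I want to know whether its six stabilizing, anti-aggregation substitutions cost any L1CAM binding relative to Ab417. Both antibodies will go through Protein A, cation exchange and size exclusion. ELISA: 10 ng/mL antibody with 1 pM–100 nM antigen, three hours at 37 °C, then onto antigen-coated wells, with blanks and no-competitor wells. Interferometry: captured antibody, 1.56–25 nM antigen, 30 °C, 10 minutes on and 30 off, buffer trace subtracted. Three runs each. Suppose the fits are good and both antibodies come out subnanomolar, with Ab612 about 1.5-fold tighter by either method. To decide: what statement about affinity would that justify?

I first wonder whether Ab612 could look tighter simply because it is the better-behaved preparation. Size exclusion should leave both with only a few percent of aggregate or fragments, and a few hours at these temperatures should add little. More decisively, interferometry rates depend on antigen concentration, so inactive captured antibody lowers the signal without changing the fitted affinity. The ELISA is also normalized to each antibody's own no-competitor signal. I can't get a 1.5-fold shift in both from that.

Next I check whether the ELISA is just titrating antibody. At 10 ng/mL, I have about 67 pM IgG, or 130 pM sites. For a KD of a few hundred picomolar, antigen depletion matters somewhat and belongs in the fit, but it compresses differences without reversing them. Assuming an on-rate of roughly 3 × 10^5 per molar per second and a KD of 0.2 nM, the off-rate is 6 × 10^-5 per second. Equilibration near the midpoint then has a time constant of about two hours, so three hours is somewhat short. That could shift the absolute values, but similarly for two close relatives.

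Finally, is thirty minutes enough dissociation? Those rates give about 10% signal loss, against 7% for an antibody with a 1.5-fold slower off-rate. That is measurable with reference subtraction, though drift could blur the gap. A fivefold weakening through faster dissociation would give about 40% loss and be obvious. Only at KDs in the low tens of picomolar would both assays lose most of their ability to discriminate.

I would state that Ab612 retains subnanomolar L1CAM affinity, with no detectable loss relative to Ab417 and an apparent improvement of about 1.5-fold by two methods. That margin is too small to promote as a firm gain, but binding gives no reason to hold Ab612 back.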